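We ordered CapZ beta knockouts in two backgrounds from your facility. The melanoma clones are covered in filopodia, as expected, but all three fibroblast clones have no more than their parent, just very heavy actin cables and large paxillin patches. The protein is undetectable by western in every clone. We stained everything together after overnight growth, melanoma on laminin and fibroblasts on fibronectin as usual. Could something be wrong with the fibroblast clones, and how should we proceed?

Probably nothing is wrong with them. Three clones that lack the protein and share a phenotype suggest a real response to the knockout, and the likeliest explanation is the fibronectin. Fibroblasts lacking capping protein build heavy cables and adhesions on it, yet can form numerous filopodia on weakly adhesive surfaces. Strong adhesion may leave the membrane too taut for filopodia to push out, though that mechanism is uncertain.

I would proceed in this order:

1. Measure cable intensity and paxillin patch area against the parental fibroblasts in your existing images, since you may already have a clear phenotype.
2. Plate the fibroblast clones and their parent on bare glass, poly-L-lysine (0.01% for 30 minutes, then rinsed) and fibronectin (about 10 µg/ml). Add laminin (about 25 µg/ml) for a direct comparison with the melanoma lines. Fix after one to two hours and overnight, because filopodia are often clearest during spreading. Use warm PFA and pipette gently, as attachment may be weak. Compare counts with the parent on each surface, and film a few cells to distinguish growing filopodia from retraction fibers.
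3. If cables persist, try 10 µM Y-27632 for 30 to 60 minutes, including parental controls. Extra filopodia specifically in the knockouts would suggest that contractility was masking them.
4. Re-express CapZ beta at a modest level. A return to parental morphology is the best evidence that the knockout is responsible.

If rescue fails, contact us about sequencing the edited alleles and checking cell identity. Blotting for CapZ alpha is also a useful quick check, as it normally falls when beta is lost.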